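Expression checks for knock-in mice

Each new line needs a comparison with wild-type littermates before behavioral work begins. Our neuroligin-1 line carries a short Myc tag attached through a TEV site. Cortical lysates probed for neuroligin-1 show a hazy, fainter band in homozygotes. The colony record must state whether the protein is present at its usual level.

Such blots arise either because the mice have less protein or because the tagged form is detected less well. Even small tags can cause the latter, and equal loading cannot distinguish the two.

1. Choose an antibody against the retained protein, so that it works after cleavage.
2. Lyse without SDS, heat or cysteine-alkylating inhibitors, because these inactivate TEV.
3. Prepare TEV and mock aliquots from both genotypes. The wild-type pair reveals any effect of the protease itself.
4. Start with 1:50 TEV to protein by mass, at pH 8 with 1 mM DTT, for an hour at 30°C. Extend until Myc signal disappears and one band runs near wild type, since residual tag preserves the ambiguity.
5. Denature and blot everything together. Normalize whole band regions to loading so that smears count.
6. Divide mean knock-in by mean wild-type signal for each treatment, with confidence intervals across mice. Record the cleaved ratio, because it compares like forms. Recovery to about one indicates an artifact, while a lasting deficit suggests real loss.
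7. Confirm by immunostaining, since evidence for this artifact is limited.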